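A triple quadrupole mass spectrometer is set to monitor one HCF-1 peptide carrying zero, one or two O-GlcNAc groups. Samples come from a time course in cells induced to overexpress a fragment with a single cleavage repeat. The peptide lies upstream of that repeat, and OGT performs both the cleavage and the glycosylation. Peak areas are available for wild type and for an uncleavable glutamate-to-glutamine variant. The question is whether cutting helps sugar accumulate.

Start with the peak areas. The signal fraction for the form with i sugars is f(i) = A(i) / [A(0) + A(1) + A(2)].

At any time, this distribution reflects how much OGT has been available to the upstream region, plus any effect of cleavage. A control isolates cleavage only if it preserves that availability.

In a simple binding model, the fraction of OGT not held on repeats is 1 / (1 + R/Kd), where R is the free repeat concentration and Kd its dissociation constant. Replacing the glutamate lowers Kd for cofactor-loaded OGT, and cleavage no longer removes repeats. Available enzyme falls, so glycosylation can fall even when cutting contributes nothing.

The control must therefore stop cleavage without creating a tight site. Raise Kd by changing repeat threonines 17, 19, 21 and 22 to alanine, retaining glutamate 10. Confirm by deleting the repeat, which makes R zero. The upstream region still recruits OGT independently.

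Verify that both stay uncut, then compare their fractions with separately isolated wild-type precursor and product at matched times. Agreement argues against a cleavage effect, while a shared shift could reflect cleavage or recruitment. Cellular trapping remains inferred, so replicate and check binding with UDP-GlcNAc.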